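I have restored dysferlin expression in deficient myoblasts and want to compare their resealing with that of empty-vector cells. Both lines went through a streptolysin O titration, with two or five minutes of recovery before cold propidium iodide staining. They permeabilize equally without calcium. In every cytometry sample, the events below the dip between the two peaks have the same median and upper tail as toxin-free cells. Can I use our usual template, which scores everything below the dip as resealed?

A rushed report could overstate resealing when slightly leaky cells sit below the dip, pushing the lower peak rightward or giving it a shoulder. In those cases, the cutoff must move to the top of the toxin-free population. Your matching medians and tails show no such leak, including at two minutes across the titration, so your template is suitable.

Apply it unchanged to both lines and compare the resealed percentages at each dose and time. Since labs do not all see the same pattern, inspect those tails again with your next cell preparation.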